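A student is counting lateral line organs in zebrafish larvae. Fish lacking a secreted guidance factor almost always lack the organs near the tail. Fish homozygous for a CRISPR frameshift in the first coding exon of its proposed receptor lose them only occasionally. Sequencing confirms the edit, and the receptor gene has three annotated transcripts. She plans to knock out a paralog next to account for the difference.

**What does her plan assume?**

It assumes that the frameshift eliminates the receptor. An isoform skipping that exon, or translation starting downstream, could supply enough protein for nearly normal development.

**What should she do first?**

She should delete the coding region, verify protein loss in embryos, and compare penetrance and severity across the deletion, frameshift, ligand null and wild type.

**When is the paralog worth pursuing?**

She should pursue it if the verified null remains milder than the ligand null. If they match, the original difference requires no redundant receptor.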